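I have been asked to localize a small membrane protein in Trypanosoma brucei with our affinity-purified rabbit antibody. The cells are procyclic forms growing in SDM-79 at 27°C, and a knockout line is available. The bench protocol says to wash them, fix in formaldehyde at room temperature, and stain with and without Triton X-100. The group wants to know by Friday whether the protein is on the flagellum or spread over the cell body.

Does the fixation need changing? Temperature matters in bloodstream forms, where warm formaldehyde apparently cross-links the variant surface glycoprotein (VSG) coat over shorter proteins, and Triton cannot reopen it. Those cells need chilling and washing before fixation at 0°C.

Mine are procyclics, though. They have no VSG, so that barrier cannot form, and I have no reason to alter the protocol. I will fix at room temperature as usual, stain with and without detergent, and image the knockout at the same settings to check that the signal is specific.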